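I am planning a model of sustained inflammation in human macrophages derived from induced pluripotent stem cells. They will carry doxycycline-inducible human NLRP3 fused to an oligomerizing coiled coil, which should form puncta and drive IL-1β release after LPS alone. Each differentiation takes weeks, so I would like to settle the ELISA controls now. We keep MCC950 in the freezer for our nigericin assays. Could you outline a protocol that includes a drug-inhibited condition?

The usual first choice would be a single dose of that MCC950, but check it before you depend on it. In immortalized mouse macrophages, mouse NLRP3 fusions that cluster and signal without a trigger can resist up to 10 µM, even with an unmutated binding site and drug present before expression. This is known for PACT, TDP43 and GOLGB1 fusions. Your species, cells and tag differ, so spend part of the first differentiation on a comparison.

1. Plate the fusion cells for both low and high doxycycline induction. At each level, titrate MCC950 from 0.1 to 10 µM beside oridonin from 0.5 to 2.5 µM, with matched vehicle wells. CY-09 at 1.56–6.25 µM can replace oridonin, as both suppress the resistant mouse fusions. This comparison matters most.

2. Test each drug on nigericin-stimulated cells with wild-type NLRP3. That lets you tell a resistant fusion from an inactive stock.

3. Include cells expressing a trimerized pyrin domain, which signals without NACHT. Discard doses that lower their output, because that points to effects on priming, survival or downstream steps.

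4. Add the inhibitors 30 minutes before LPS and doxycycline. Do not count on a later addition to reverse signaling that has already begun.

5. Harvest supernatants about 11 hours afterward and run the IL-1β ELISA. Calculate 100 × treated/vehicle separately for each construct and induction level.

6. Do not interpret a flat MCC950 curve as signaling that bypasses NACHT. To address that question, disable ATP binding in your fusion with a Walker A mutation. Loss of activity at comparable expression means that NACHT is still required.

Keep MCC950 if it inhibits at the induction level your model will use. Otherwise, adopt the oridonin or CY-09 dose that suppresses your fusion while sparing the pyrin domain control.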